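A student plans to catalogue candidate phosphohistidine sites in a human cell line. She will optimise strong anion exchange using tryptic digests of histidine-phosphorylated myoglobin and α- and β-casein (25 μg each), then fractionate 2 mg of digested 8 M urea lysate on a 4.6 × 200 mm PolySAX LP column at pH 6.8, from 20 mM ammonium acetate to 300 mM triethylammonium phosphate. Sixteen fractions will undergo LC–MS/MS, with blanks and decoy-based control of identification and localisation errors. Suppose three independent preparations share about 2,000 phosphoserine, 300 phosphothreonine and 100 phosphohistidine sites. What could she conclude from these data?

Let's follow a phosphohistidine through the procedure. Its P–N bond is vulnerable to acid, heat and phosphatases. Urea largely disables the enzymes, and cool lysis, mildly alkaline digestion and pH 6.8 fractionation are fairly gentle. Acidic LC and autosampler waits will cost some signal, but hydrolysis removes sites, so it cannot explain away those we detect.

On the column, our peptide meets far more competitors than the standards did. Could they displace it? A 2 mg load is reasonable for a column of roughly 3 mL, so gross overloading is unlikely. Co-eluting acidic peptides will mainly reduce depth.

In the spectrometer, the phosphate can be lost or assigned to the wrong residue, and such mistakes can repeat across preparations. Misassigning 1% of 2,300 serine and threonine sites would give 23 false histidine sites, but explaining all 100 would take over 4%. Her localisation decoys address this, provided we read the error rate for histidine separately.

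She can conclude that the method reproducibly yields about 100 candidate phosphohistidine sites in this line, subject to that error rate. The catalogue is incomplete, and its roughly 4% share of detected sites does not measure cellular abundance or occupancy. Priority sites merit confirmation with synthetic peptides and acid sensitivity.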